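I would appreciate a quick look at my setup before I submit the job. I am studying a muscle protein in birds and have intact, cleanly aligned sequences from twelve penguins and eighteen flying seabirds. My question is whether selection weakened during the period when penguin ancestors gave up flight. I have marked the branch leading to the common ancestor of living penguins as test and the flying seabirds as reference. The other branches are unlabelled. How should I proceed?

Run RELAX as you have set it up, passing the reference label explicitly. Separate subclade tests are needed when several lineages share the selection intensity parameter K, because one can dominate and hide an opposite shift in another. Your test set is a single ancestral branch, so no penguin lineages are being pooled and there is nothing to split. Read a significant K below 1 as relaxation on that branch, and a significant K above 1 as intensification. One branch gives limited power, so a nonsignificant result leaves your question open.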